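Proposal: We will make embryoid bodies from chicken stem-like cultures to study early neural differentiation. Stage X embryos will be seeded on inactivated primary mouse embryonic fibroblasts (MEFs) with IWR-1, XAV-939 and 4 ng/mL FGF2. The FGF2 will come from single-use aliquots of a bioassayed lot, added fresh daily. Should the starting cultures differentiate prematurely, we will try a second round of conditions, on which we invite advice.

Review: Most readers would suspect decayed growth factor, but daily addition from a tested lot makes that unlikely. I would look at the cellular part of the environment, which has been adopted from mammalian protocols without argument. Such components tend to be held fixed during troubleshooting, although apparently equivalent ones can perform very differently, and tuning the soluble factors may never make up the gap.

In this proposal the fixed component is the MEF layer, on which most chicken blastoderm cells differentiate in this medium, with either inhibitor or both. The authors would lose their starting material, and might decide that the cells are inherently too unstable to study.

The condition to change is the feeder, preferably in the first round. STO fibroblasts support stem-like colonies from most embryos, and potentially nearly all with both inhibitors. Why they do is unknown, and the evidence covers one breed, so pilot the batch. Expose STO to 10 µg/mL mitomycin C for two hours, wash, and plate on gelatin a day before seeding. Hold FGF2 at 4 ng/mL, since raising it to 10 or 20 harms passaging. Transfer colonies to fresh STO after two to three days, and make the embryoid bodies early, because maintenance is only short-term.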